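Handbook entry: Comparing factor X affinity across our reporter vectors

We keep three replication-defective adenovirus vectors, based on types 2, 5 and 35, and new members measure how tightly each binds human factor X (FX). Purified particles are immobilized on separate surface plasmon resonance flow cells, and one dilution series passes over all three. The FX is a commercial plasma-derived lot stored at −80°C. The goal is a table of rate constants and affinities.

Treat the FX first. Plasma preparations can contain active factor Xa, which disturbs measurements on some adenovirus types and spares others, so sharing a lot does not ensure fairness.

1. Incubate all the thawed FX with 125 µM GGACK for 30 minutes on ice. This inhibitor covalently blocks Xa, while FX binds hexon through its separate Gla domain.
2. Dialyze FX and vectors separately at 4°C against 10 mM HEPES, 150 mM NaCl, 1 mM CaCl₂ and 0.5 mM MgCl₂, pH 7.4, to remove free inhibitor and match buffers.
3. Remeasure FX, since dialysis can change its concentration. An A280 of 1.16 over 1 cm means about 17 µM.
4. Confirm inactivation with a chromogenic Xa substrate, because gels miss traces.
5. Inject at least four concentrations, subtract reference and blank responses, and fit globally. Report KD = koff/kon only where a 1:1 model fits.

The interference is a practical observation of unknown size and direction. To gauge it, compare treated and mock-treated FX on fresh surfaces of each vector.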